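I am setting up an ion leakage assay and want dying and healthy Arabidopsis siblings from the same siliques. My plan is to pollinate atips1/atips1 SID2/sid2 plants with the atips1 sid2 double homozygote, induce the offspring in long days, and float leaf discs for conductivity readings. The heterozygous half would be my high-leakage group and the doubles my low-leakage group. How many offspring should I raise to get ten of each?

Self the heterozygous parent instead, raise about 70 offspring, and select ten of each homozygote by PCR. Although usually recessive, sid2 prevents atips1 lesions with just one copy. Every offspring of your proposed cross would carry it, so you could have no dying group at all. Selfing gives about one quarter lesioned SID2/SID2 plants and one quarter doubles, with the doubles hidden among twice as many clean heterozygotes. This dominance is documented for only one allele combination, so first induce a few heterozygotes beside atips1 controls and compare their lesions and leakage.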